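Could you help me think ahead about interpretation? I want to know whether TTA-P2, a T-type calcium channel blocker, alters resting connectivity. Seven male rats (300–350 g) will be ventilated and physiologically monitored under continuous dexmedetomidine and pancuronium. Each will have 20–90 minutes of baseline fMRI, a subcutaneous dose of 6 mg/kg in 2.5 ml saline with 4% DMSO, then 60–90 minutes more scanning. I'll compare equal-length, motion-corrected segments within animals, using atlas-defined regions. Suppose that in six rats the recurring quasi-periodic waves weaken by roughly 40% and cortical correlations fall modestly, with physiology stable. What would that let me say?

Each rat receives about 2 mg of drug alongside 0.1 ml of DMSO, roughly 0.3 g/kg. The solvent or injection could conceivably alter the signal, but marked neural effects of DMSO generally require grams per kilogram, whereas 6 mg/kg is a substantial dose of a potent, brain-penetrant blocker. The fluid, about 8 ml/kg, is absorbed gradually, and needle arousal should last minutes against an hour or more of scanning. With physiology stable, neither is likely to produce a sustained 40% loss.

Sedation could also drift, since treatment always follows baseline. Dexmedetomidine's half-life is roughly an hour, so levels may still be settling. However, drift would have to be large and consistent across six rats injected at different times. The longer baselines can reveal any such trend, while a drug effect should develop over tens of minutes after each injection.

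The result would support saying that TTA-P2 weakens quasi-periodic waves and modestly lowers cortical connectivity in most dexmedetomidine-sedated male rats, especially if the change follows injection time. Vehicle animals would firm up that attribution. It would not establish that T-type channels directly generate the waves, or that awake rats respond similarly.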